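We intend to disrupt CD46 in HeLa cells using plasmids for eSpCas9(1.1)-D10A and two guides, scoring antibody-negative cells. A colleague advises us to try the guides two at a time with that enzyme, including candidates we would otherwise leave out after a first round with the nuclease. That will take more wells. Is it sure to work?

Start from what produces each score. In a nuclease well, knockout requires one guide to direct cutting of both strands. In a nickase pair, each guide directs just one nick, and knockout comes from their joint action. The first score therefore need not predict the second, and poor nuclease guides do form effective pairs. Without your colleague's advice, those pairs are lost before you measure them.

So yes, testing pairs directly finds good pairs that contain weak guides. It does not promise that every guide will be rescued, and whether it beats pairing nuclease winners as an overall strategy is untested.

The procedure follows from this. Match each weak CD46 guide with an efficient cutter on the other strand, PAMs outward and within about 100 bp. Knockout could also come from one nick, so run each guide alone with nickase. Add the weak guide with nuclease, a non-targeting sample and a proven pair, all at equal total DNA. Retain pairs that clearly exceed both single nicks and the weak guide's nuclease score, rank them with your other pairs, and edit with the leader.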